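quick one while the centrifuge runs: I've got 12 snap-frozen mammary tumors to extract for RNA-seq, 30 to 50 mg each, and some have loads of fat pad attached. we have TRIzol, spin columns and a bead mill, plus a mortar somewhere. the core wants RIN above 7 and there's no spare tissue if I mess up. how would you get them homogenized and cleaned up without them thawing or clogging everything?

I'd bead mill them straight from frozen in TRIzol, spin out the fat, then finish on columns. Take one through first, ideally a practice tissue, and do the rest in batches of three or four.

Keep the tumors on dry ice and load tubes with 1 mL cold TRIzol and a 5 mm steel bead or 2.8 mm ceramic beads. Chip off fat only if it comes away easily while frozen. Drop each tumor in and mill immediately, twice for 30 seconds at about 6 m/s or twice for two minutes at 25 Hz, icing between rounds. Repeat if pieces remain. If the first resists, crush the others in the mortar under liquid nitrogen before milling.

Rest the lysates for five minutes at room temperature, then spin at 12,000 g for ten minutes at 4°C. Transfer the pink liquid from beneath the fat, avoiding the pellet. This is what prevents clogging.

Add 200 µL chloroform, shake, wait three minutes and spin for 15 minutes as before. Mix 400 µL of the aqueous phase with an equal volume of 70% ethanol, load, treat with DNase on the column, wash and elute in 40 µL.

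For insurance, freeze half of each cleared lysate at -80°C and halve the chloroform and aqueous volumes. Half should give plenty for sequencing, leaving you a second attempt.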